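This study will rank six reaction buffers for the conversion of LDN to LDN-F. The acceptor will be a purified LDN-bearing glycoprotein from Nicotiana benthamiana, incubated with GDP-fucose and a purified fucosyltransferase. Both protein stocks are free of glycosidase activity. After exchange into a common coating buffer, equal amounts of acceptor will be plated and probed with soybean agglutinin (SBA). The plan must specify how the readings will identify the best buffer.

SBA binding requires exposed GalNAc, so the signal falls both when fucosylation masks that residue and when the residue is absent. This matters when LDN-F is assembled inside N. benthamiana leaves. There, a fucosyltransferase construct can eliminate binding while producing limited LDN-F and a good deal of fucosylated terminal GlcNAc.

In this study, fucose is added in a tube to an acceptor that already carries LDN. The components are purified and contain no glycosidase activity, so GalNAc cannot go missing. At equal loading, a lower signal therefore indicates fucosylation.

Each buffer will be tested in replicate reactions with the same enzyme amount and incubation time, alongside its own control without enzyme. We will subtract the plate blank, confirm that the controls lie within the responsive range of the assay, and calculate fractional signal loss as 1 − (reaction signal / control signal). If several buffers reach background, we will repeat those reactions with a shorter incubation.

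The ranking needs no further structural analysis. We will adopt the buffer with the largest reproducible loss of SBA signal.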